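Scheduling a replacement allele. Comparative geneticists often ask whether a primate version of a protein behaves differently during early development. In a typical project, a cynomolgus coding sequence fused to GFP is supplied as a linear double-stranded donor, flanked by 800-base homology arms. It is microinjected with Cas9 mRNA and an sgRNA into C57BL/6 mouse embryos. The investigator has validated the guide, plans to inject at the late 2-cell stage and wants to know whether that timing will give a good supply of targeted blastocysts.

Inject at the late 2-cell stage as planned, 45–48 hours after hCG. Give each blastomere a mixture containing 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor. This timing generally yields about twice as much knock-in as injection before the first division.

The schedule becomes a liability when it is carried over to cynomolgus embryos. Their zygotes appear to be the most receptive stage, and postponing injection towards their later genome activation lowers the yield. What matters, however, is the species of the embryo, because the embryo supplies the cell cycle, chromatin and repair machinery. Here only the inserted coding sequence comes from a monkey. The cells repairing the break are mouse cells, so ordinary mouse timing applies.

The same injection can carry CasRx mRNA at 100 ng/µl and three or four Polq guides at 50 ng/µl each to reduce competing end joining, with a benefit that varies by locus. Assess the outcome in the normal way, by reporting green blastocysts as a fraction of all embryos injected and sequencing across both ends of the insert.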